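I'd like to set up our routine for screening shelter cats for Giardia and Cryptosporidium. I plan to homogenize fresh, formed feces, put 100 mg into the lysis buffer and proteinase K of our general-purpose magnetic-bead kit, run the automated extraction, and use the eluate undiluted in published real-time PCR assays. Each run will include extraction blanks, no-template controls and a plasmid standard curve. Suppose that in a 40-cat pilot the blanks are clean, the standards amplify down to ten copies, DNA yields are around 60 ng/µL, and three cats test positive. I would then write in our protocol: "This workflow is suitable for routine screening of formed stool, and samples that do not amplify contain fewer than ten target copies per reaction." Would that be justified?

The statement requires that parasites release their DNA and that this DNA amplifies in a fecal eluate as well as it does in the standards.

Clean blanks and no-template controls argue against contamination, and the plasmid curve shows that the assays detect ten copies in clean solution. None of these contains feces.

The beads capture DNA, but can also carry over complex polysaccharides, bile salts and other polymerase inhibitors. A 100 mg input of formed stool is a heavy load for a general-purpose kit, and undiluted eluate delivers the greatest dose to the reaction. A yield of 60 ng/µL says nothing about inhibition. Nor do three positives exclude it, since inhibition varies between cats and abundant targets can amplify despite it. A negative reaction could therefore contain far more than ten copies.

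Lysis is a separate weakness. Buffer and proteinase K readily open host cells and many bacteria, which would account for the yield, but Giardia cysts and especially Cryptosporidium oocysts have resistant walls. Formed stool contains mainly these stages. Even an uninhibited reaction could thus be negative because the target never reached the eluate.

Neither failure has been demonstrated, but the pilot could look exactly as described with both present, so the statement is not justified. Two additions are needed before adoption. First, include a low-copy internal amplification control in every sample reaction, diluting or repurifying any eluate that delays it. Second, spike several negative stools with known low numbers of intact cysts and oocysts to establish a detection limit per gram, adding bead beating if recovery is poor. Negatives with a valid control should then be reported as "not detected" against that measured limit.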